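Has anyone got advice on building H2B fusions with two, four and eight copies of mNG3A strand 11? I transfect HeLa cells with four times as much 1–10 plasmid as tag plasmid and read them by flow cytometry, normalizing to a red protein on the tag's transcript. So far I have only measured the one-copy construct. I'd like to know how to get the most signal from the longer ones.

Don't carry all 16 residues into your repeats. Going from one native copy to four buys only marginal brightness, most likely because the strands self-associate. End each copy at residue 13, which discards an unneeded aspartate and two hydrophobic methionines. Then try adding a single or double aspartate ending, with or without changing phenylalanine 12 to tyrosine, and keep glycine-serine spacers between copies. Above all, run your cytometry screen on the multicopy constructs, with native arrays of equal length as controls. One-copy measurements can look excellent while hiding this weakness.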